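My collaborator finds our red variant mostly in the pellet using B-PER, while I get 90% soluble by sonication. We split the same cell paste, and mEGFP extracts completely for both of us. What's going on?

My best bet is that your red variant is aggregated and sonication is dispersing it too finely to pellet. Fluorescent proteins can stay bright in aggregates, so mild detergent extraction is usually the better guide, and complete mEGFP extraction argues against poor lysis. This doesn't hold everywhere, and B-PER could be under-extracting or precipitating your variant, so check:

1. Spin your sonicate at 100,000 g for 30 minutes, or run SEC. Pelleting or void elution means your 90% includes aggregates, so try expression at 18 °C and judge it by B-PER extraction without sonication.
2. Add B-PER to your cleared sonicate, alongside a buffer-only control, wait 15 minutes and respin. Extra pellet implicates the reagent, so use lysozyme with freeze-thaw.
3. If neither happens, repeat B-PER with lysozyme, DNase and 150 mM NaCl to release trapped protein.

Match your spins and compare fractions by gel too, since fluorescence misses misfolded protein.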